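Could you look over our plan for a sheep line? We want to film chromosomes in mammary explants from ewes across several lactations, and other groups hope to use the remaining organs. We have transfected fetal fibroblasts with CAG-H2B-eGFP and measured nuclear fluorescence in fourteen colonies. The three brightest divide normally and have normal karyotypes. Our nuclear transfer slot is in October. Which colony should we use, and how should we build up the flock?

I would rebuild the cells before using that slot. In pigs, strong CAG-driven H2B-eGFP can give healthy fibroblasts and normal newborns, followed at three to five months by lameness, tremor and ataxia severe enough to require euthanasia. Excess histone fusion is the likely cause, although that is unproven. I cannot say whether sheep respond alike, but your ewes must live for years, and your culture checks would miss this problem.

Let the beta-actin gene, ACTB, drive the reporter. In pigs, this gives about half the brightness, which is ample for filming chromosomes, and healthy breeding animals.

1. Choose a Cas9 site in the sheep ACTB 3′ untranslated region, sparing the coding sequence, stop codon and native polyadenylation signal.
2. Make a circular donor with an encephalomyocarditis virus internal ribosome entry site (IRES) followed by sheep H2B fused to eGFP, between sheep homology arms of about 1 kb each. Include no promoter, added polyadenylation signal, drug marker or intact guide target. One transcript will then yield actin and reporter as separate proteins.
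3. Transfect fresh fetal fibroblasts, sort green cells about four days later, and grow single-cell colonies. Budget for roughly 2% positives, though that figure is for pig cells.
4. Using primers outside the arms, confirm both junctions and a remaining wild-type allele.
5. Clone from heterozygous colonies with even nuclear signal, giving no preference to the brightest.
6. Follow gait in founders and their first lambs well beyond five months before enlarging the flock, since timing could differ in sheep. Examine brain, spinal cord and muscle from any affected animal.
7. Compare GFP with DAPI in frozen sections of udder and every other organ needed. Paraffin destroys the fluorescence, so embedded samples require anti-GFP antibody.

Mate carriers to wild types and expect about half the lambs to inherit the reporter. The safety of two copies is unknown.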